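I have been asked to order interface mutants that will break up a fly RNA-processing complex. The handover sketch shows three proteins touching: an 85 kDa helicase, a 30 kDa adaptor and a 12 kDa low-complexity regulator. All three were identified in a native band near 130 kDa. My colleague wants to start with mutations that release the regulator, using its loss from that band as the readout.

The regulator's low complexity suggests disorder. It could push the real trio well above 130 kDa while its own oligomers sit beside the helicase–adaptor pair. Despite the tidy mass sum, a successful mutant would then look like a failure. Before ordering, I will run each purified protein in dilution series, plus verified pairs and the trio, alongside extract and blot whole lanes. My readout will be the band that matches the trio and tracks co-immunoprecipitation. Experience elsewhere is mixed, so I need to check this behavior on our gels.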